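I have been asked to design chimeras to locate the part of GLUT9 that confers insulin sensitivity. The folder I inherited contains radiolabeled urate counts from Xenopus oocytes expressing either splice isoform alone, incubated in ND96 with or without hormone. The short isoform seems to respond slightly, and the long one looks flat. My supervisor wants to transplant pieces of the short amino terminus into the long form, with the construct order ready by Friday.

I should repeat the parental comparison without external K⁺ before ordering anything. The design assumes that the long isoform cannot respond, but these eggs signal through their native insulin receptor. ND96's 2 mM K⁺ is enough to mask a severalfold effect and flip which isoform looks more sensitive.

I'll keep ND96 for expression, then rinse into a version with NaCl replacing its KCl. That version will serve for both the 30-minute insulin pretreatment (50 nM to 1 μM) and the hour of uptake at 25°C, provided uptake stays linear. Ordinary ND96 goes alongside, with untreated and water-injected eggs in each buffer.

After subtracting background, I'll calculate stimulated divided by basal and stimulated minus basal. The short form's baseline may end up two to three times the long form's, so ratios alone could send me mapping a difference in basal transport.

If both gain similar amounts, I have no insensitive parent for these chimeras. If one stays flat, I need a phospho-Akt blot before believing it. Neither outcome in this artificial bath ranks them in kidney.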